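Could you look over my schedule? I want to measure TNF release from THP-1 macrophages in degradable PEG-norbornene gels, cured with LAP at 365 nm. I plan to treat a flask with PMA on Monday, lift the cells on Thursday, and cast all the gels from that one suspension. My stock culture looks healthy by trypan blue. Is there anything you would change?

Cast on Monday with untreated suspension monocytes, then differentiate them inside the gels with 200 nM PMA for 72 hours. Wash at least twice and switch to PMA-free medium before stimulating. Macrophages matured on plastic can survive poorly under curing conditions that monocytes tolerate, possibly because they are more sensitive to radicals, so a healthy count before casting is no guarantee. Results differ between labs, so check your own gels with live/dead staining on days 1, 3, and 7, and confirm that CD11b and CD68 resemble those of plastic-differentiated macrophages.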